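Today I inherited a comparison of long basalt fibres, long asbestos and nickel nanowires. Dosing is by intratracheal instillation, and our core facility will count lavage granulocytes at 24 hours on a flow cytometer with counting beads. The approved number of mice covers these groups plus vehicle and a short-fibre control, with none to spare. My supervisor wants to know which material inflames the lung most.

I should keep one lung of each mouse unlavaged for histology and rank on tissue and counts together. The cytometer can only count what reaches the tube. Long mineral fibres cause aggregates and congestion that may stop cells washing out, so the harshest material could appear gentler than its rivals however precisely I count.

First, I will write the split into the protocol for all groups, with asbestos as the long-fibre control. Both measurements will then share a dose and a time without extra mice.

Second, I need to match or report fibre numbers, since equal masses can hide severalfold differences. Number is dose mass divided by mean fibre mass, which is density × π × diameter² × length / 4.

Third, I will tie off the left lung and wash the right three times with cold saline. Whole lungs take 0.8 mL per wash, so I must reduce that, keep it consistent and record what returns. Granulocytes are total cells times the granulocyte fraction.

Fourth, I will instil the unwashed lung with 10% formalin, embed it flat and cut 4 μm sections for haematoxylin and eosin. Ideally I would see every lobe, because damage is uneven. I must state that my design samples only one side.

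Fifth, I will score coded slides against a preset scale for infiltrates, early granulomas and interstitial thickening, including around bronchioles and vessels.

Last comes the comparison that decides the answer. Agreement gives me an order. Extensive lesions beside a middling count mean a probable undercount, and I will present both with the rank tied or unresolved. Nothing is mild unless both say so. Asbestos registering only in tissue would discredit the flow ranking. I will look for poor fluid return wherever the readouts conflict, though good return cannot rule out trapped cells.

Support for this effect is slim and its mechanism unproven, so I won't scale any counts. Nor can one day's results establish long-term safety, which also depends on biopersistence and exposure.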